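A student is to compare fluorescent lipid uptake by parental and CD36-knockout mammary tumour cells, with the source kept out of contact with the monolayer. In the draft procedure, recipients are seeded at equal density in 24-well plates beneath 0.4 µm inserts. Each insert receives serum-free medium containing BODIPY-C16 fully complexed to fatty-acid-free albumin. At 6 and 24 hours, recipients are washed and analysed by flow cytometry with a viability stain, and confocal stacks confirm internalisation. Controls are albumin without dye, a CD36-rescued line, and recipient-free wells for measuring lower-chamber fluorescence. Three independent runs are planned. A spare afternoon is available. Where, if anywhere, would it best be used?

Everything here depends on the label getting from the insert to the cells below. A long-chain fatty acid on its own might aggregate or stick to plastic, but this one is fully complexed to albumin, which is only several nanometres across and passes readily through 0.4 µm pores. The reservoir stays above the monolayer while soluble complexes diffuse down and release fatty acid at the cell surface. Some delay and adsorption are possible, but the recipient-free wells already measure what arrives, so a separate transfer trial would duplicate them.

Next I wonder whether fluorescence would really represent uptake. Dye on the cell surface could inflate the flow signal, but the cells are washed and confocal stacks establish whether the label is inside. Albumin without dye gives the autofluorescence baseline. A day of serum-free conditions might stress one line more than the other, although the viability stain excludes dead cells and would reveal unequal survival, with the six-hour sample offering a less stressed comparison. Equal seeding and per-cell measurement limit the influence of differing cell numbers.

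Fatty acids also enter cells without CD36, so the knockout may remain quite bright. That would be a legitimate result. If it is dimmer, the rescued line tests whether the difference comes from CD36 or from some peculiarity of the edited cells, and three independent runs will show how reproducible it is.

The timing deserves a thought, because signals at six and 24 hours reflect retention and metabolism as well as entry. They will describe net accumulation, and an initial transport rate would need a different experiment. But the student is comparing uptake from a separated source, where delivery is gradual, and sampling over hours suits that purpose. Readings taken within minutes would largely reflect diffusion through the insert.

None of these concerns leaves a gap that an extra afternoon would usefully fill. The student can leave it free and begin the three runs as planned.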